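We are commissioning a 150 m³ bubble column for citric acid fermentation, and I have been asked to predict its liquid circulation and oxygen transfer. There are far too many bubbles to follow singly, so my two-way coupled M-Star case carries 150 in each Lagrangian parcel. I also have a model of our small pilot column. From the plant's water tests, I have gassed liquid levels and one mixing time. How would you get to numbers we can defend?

Your most consequential choice is the third-law coupling exponent, n. The liquid feels each parcel as N^n bubbles. M-Star's default has been 0.5, which turns your 150 into about 12. With no impeller, expect that to remove over half the velocity relative to single-bubble tracking. Oxygen transfer will give little warning, because gas lingers in the slower flow and provides more surface.

1. Confirm the value in your installation and begin with n = 1. No parcel size you could afford would make up for leaving it at 0.5.

2. Lower N as far as your hardware allows. Even with the full force applied, big parcels can understate interfacial area, and each increase buys less speed.

3. Use the pilot model as your benchmark. Run it with single bubbles and with parcels, then make three separate comparisons of time-averaged velocity, holdup and kLa.

4. Move to the plant geometry and watch for an erratic free surface or gas fractions above one. At this size, n = 1 may put too much force into individual cells. If so, try 0.9. That is a bigger concession than it sounds, since the share of force delivered is N^(n−1), or about 60% for your parcels.

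5. If you keep a reduced exponent, hold it fixed and run, say, N = 100, 150, 300 and 600. Fit U = U₁N^β by regressing log mean velocity on log N. The intercept gives log U₁, your single-bubble estimate. Do not borrow β from another reactor, and report this long extrapolation as approximate.

6. Judge N and n jointly against holdup from your level readings, and request a circulation measurement. Dense swarms may behave in ways that a reduced exponent happens to imitate, so even 0.5 could match your mixing time. Such a match would establish neither the local velocities nor an exponent to reuse elsewhere.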